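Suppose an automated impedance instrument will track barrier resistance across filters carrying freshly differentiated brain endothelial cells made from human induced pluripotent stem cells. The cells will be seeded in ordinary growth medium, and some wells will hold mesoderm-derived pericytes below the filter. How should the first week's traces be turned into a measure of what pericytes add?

Dividing the co-culture peak by the monoculture peak, as usual, gives a ratio inflated by a weak denominator. Let R be the monoculture peak after plating with the ROCK inhibitor Y-27632. Without inhibitor, monocultures reach about R/2 and co-cultures about R, giving a ratio near two. With it, both reach about R, giving a ratio near one. The doubling thus depends on how the control was plated, however often the instrument samples. Seed every filter with 10 µM Y-27632, remove it after 24 hours, and calculate the ratio from those traces.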